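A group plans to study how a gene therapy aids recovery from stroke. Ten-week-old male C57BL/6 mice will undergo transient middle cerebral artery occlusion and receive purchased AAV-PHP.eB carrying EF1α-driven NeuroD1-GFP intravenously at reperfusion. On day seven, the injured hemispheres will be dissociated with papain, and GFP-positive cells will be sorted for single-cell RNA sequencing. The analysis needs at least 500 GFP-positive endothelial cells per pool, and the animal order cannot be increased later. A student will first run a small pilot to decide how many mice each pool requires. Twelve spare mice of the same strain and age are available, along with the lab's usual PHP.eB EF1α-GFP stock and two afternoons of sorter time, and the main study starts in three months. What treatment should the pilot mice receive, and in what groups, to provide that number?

The tempting pilot uses your GFP stock, since it shares the capsid and promoter. But the day-seven yield depends on how many endothelial cells are transduced, and then on how many survive, keep their identity and remain bright enough to sort.

Mouse strain is no obstacle, because C57BL/6 endothelium carries LY6A, the receptor PHP.eB uses. Healthy mice would be poor substitutes, however. Stroke changes perfusion and tissue dissociation, kills some endothelial cells and prompts others to divide, diluting vector genomes. The pilot therefore needs the occlusion.

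Could the cargo matter too? EF1α will express NeuroD1 in the very cells you want to count, and NeuroD1 is a potent neuronal fate factor. It might suppress endothelial markers or kill those cells, so stronger transduction could leave fewer recognizable targets. Alternatively, tissue protection might raise the yield. Neither effect is established here, but nothing in your design excludes them. The purchased construct may also differ in GFP brightness and effective titer. Your stock would reveal none of this, and an overestimated yield would leave you irreversibly short of mice.

A GFP-only arm could help explain a low yield, but it would take animals from the estimate you need, and some will already be lost to surgery. Three months should allow time to obtain the real vector if you order now.

I would give all twelve mice the occlusion and the purchased NeuroD1-GFP vector at reperfusion, using the main study's lot and dose. Run two cohorts of six, each reaching day seven on one sorter afternoon. Dissociate each injured hemisphere separately with papain and count the viable GFP-positive, CD31-positive, CD45-negative cells recovered. Size the pools from the lower end of those yields, allowing for mortality and for losses during capture and sequencing quality control.

As a precaution, confirm beforehand that your CD31 epitope survives papain, so that a staining failure is not mistaken for cell loss.

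I expect fewer usable cells than the GFP stock would predict, though I am only moderately sure of that direction. I am confident that the actual treatment is the right basis for your order.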